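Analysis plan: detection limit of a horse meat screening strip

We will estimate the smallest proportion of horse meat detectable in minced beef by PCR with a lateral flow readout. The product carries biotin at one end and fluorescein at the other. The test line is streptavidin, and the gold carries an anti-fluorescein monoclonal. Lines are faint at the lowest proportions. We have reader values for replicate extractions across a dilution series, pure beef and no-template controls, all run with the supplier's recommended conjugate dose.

Excess gold conjugate can weaken a line when detector and capture reagents compete for the same epitopes, although evidence is mixed and such assays need individual checking. Here they bind separate tags, so the detector cannot use up the biotin needed for capture. The standard analysis will therefore proceed at the recommended dose.

We will set the positivity threshold from pure beef, confirm that no-template controls are negative, and fit detection probability against log horse content. We will report the content detected 95% of the time, with its confidence interval, and verify it on fresh replicates.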